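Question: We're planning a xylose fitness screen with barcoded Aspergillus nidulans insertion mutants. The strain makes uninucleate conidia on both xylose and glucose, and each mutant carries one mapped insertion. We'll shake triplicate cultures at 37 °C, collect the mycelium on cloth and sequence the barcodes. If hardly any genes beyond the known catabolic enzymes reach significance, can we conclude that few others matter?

Best answer: People will suggest that wild-type nuclei in the inoculated spores mask the mutations, but your conidia have only one nucleus each. I would look at what happens after germination, when your mutants cease to be separable particles. Without repeated separation and mixing, random differences in establishment can become large differences in yield, and that scatter hides real effects.

This is probably what happens in Trichoderma atroviride, where liquid-grown mycelium can give replicate correlations of about 0.1 even though known pathway genes are found. Your fungus also forms joined hyphae, so I'd suspect, without knowing, that a short list would reflect poor sensitivity. You couldn't conclude that the other genes are dispensable.

Make agar growth with a harvest of new conidia your default, since in Trichoderma it gives about 0.6, and pilot it beside your flasks. Use one fresh spore suspension for both formats and the starting reference. Plate on 1% xylose and on 1% glucose, so that general conidiation defects can be discounted, and collect and mix the spores when they mature in your species. Then compare replicate correlations across all scored genes, as well as depletion of known mutants. If the suspicion is right, the plates should agree much better.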